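Users sometimes assume that a result confirmed in new volunteers must be secure. In brain imaging, however, the neural network layer that best mirrors a region's response to sound can be the same for new listeners and different under another scoring rule. One rule can discount irrelevant network features, while the other counts them all.

Gene expression offers a second example. A scarce transcript's association with cancer survival can strengthen or weaken when the same patients' data come through another processing pipeline, possibly because small differences in read assignment loom large. Both analyses seem precise partly because an influential step never varies.

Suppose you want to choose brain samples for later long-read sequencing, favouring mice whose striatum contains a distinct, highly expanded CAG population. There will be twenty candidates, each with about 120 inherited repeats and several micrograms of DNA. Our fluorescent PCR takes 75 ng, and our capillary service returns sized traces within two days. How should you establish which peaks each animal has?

Here the step that could go unvaried is the PCR. Refitting or reinjecting its product is like recruiting more listeners under one scoring rule. You could become confident of a bump peculiar to that tube and spend your sequencing budget on the wrong mouse. Those other fields need a second analytical method, whereas you need fresh starts with the same assay.

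Our input of around 10,000 genomes does not stop local expanded peaks from changing position and height between reactions. Far fewer templates may amplify than are added, although this is unproven and the variability has been little studied.

Please submit about eight separate PCRs from a few representative samples first, followed by at least three to five from every candidate, each in its own well. Normalise traces to total area and fit Gaussians to the envelope, since individual teeth include stutter. List each matched peak's position, height, standard deviations and detection count. Select animals on peaks that recur and remain visible in the averaged trace.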